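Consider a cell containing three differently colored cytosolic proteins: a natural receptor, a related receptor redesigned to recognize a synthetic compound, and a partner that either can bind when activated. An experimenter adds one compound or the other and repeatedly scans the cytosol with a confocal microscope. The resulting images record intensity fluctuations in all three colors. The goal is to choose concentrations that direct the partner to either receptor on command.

The customary approach saturates each receptor and measures only its intended pair, which leaves any surviving response to the parent ligand unseen.

In a simple model, occupancy at ligand concentration L is L/(K + L), where K is the half-saturating concentration. Engineering may raise K without making it infinite. Excess ligand then adds little intended binding while off-target binding keeps growing. This probably explains why 5 µM ABA-AM weakly couples PYR^Mandi to ABI despite competing PYL. Mandipropamid does not detectably activate PYL, so the leak runs one way.

It follows that both ligands must be tested against both receptors at high dose. Autocorrelation amplitudes scale with molecule numbers as Gi ∝ 1/Ni, and cross-correlation as Gij ∝ Nij/(NiNj), where Nij counts complexes. Thus R = max(Gij/Gi, Gij/Gj) estimates the scarcer protein's bound fraction. Same-day controls give efficiency as (R − R_unlinked)/(R_tandem − R_unlinked).

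Now reduce the leaking ligand while preserving intended binding. Around 200 nM ABA-AM, expect off-target binding below a tenth. Evidence is limited to COS-7 cells, so titrate your own system.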